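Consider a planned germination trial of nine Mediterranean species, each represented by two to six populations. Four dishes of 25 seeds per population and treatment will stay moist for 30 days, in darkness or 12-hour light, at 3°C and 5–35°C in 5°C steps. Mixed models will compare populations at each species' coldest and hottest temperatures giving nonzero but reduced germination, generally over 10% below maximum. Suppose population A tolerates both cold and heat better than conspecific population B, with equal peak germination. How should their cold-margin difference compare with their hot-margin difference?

Each seed you sow will germinate within thirty days, remain alive but ungerminated, or be dead, and only the first group enters your numerator. Seeds that were dead or deeply dormant from the start would lower a population's whole curve. Since A and B have equal peak germination, that is an unlikely source of a difference at the margins.

At the cold end, some live seeds will simply be too slow to be counted. At the hot end, some will be inhibited, enter dormancy or die. Those different fates mean that a ten-point advantage in the cold need not correspond to ten points in the heat. They would only reverse the ranking if B actually germinated better within the allotted time at one end, contrary to what you have supposed. Keeping the dishes moist removes drying as another route to failure, and the populations can be compared within the same light regime.

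The counts then pass through your choice of marginal temperatures, which leaves most of each curve out. Could that choice create or hide a change in ranking? A temperature close to the optimum could compress the gap because both populations do well, and one near the limit could compress it because both barely germinate. With 5°C steps, that compression could be considerable. However, you choose the temperatures for the species, so A and B face the same conditions, and requiring reduced but nonzero germination excludes the least informative ones. If A's curve lies above B's on both flanks, moving the chosen point changes the size of the gap without reversing it.

You should therefore expect the two differences to have the same sign, with A germinating better than B at both the cold and hot margins. They need not be equal in size, so a population-by-temperature interaction could appear without indicating a trade-off. A trade-off would reverse the ranking between margins, whereas your scenario gives A a broader germination temperature range.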